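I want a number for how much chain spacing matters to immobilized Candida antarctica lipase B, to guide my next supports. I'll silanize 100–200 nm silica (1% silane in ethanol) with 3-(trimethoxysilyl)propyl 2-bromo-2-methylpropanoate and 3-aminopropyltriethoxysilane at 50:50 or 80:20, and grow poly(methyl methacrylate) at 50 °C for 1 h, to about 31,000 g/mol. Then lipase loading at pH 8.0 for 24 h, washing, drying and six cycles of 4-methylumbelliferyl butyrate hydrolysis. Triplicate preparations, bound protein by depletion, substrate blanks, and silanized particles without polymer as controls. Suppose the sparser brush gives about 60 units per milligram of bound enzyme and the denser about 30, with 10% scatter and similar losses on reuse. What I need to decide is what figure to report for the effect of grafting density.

The 50:50 surface also carries more amine, which could alter wetting if exposed. However, PMMA collapses in water, and at 31,000 g/mol even an assumed 0.1–0.3 chains/nm² gives a layer roughly 4–13 nm thick. That should largely bury the subnanometre aminopropyl groups, so the lipase meets PMMA on both supports.

Activity is already normalized to bound protein, and reuse losses are similar. The ratio is 60/30, and 10% scatter in triplicates gives it a standard error of roughly 8%. I'll report about twofold higher specific activity (2.0 ± 0.2) for the sparser brush, specifying 50:50 versus 80:20 silane feed at this chain length.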